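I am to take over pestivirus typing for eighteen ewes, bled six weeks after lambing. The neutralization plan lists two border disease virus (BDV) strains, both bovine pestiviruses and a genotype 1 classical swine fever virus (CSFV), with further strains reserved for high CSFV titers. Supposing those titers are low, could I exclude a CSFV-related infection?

Everything downstream hangs on one detector. Anything that recognises a particular feature can overlook relatives that present it differently. I remember that galactose capping another galactose resists an enzyme meant to reveal it, even while ordinary controls digest perfectly.

My genotype 1 strain could be just as misleading. Though evidence is limited, sera against CSFV-related ovine pestivirus usually neutralize it more weakly than BDV, and genotype 2 strongly, perhaps because epitopes vary. I would write down BDV and never trigger the follow-up.

So low titers would not exclude it. Two genotype 2 strains belong in round one, with the ovine virus if obtainable. I will keep the highest titer per species, and refer any fourfold genotype 2 lead over BDV and the bovine viruses to the veterinary authority.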